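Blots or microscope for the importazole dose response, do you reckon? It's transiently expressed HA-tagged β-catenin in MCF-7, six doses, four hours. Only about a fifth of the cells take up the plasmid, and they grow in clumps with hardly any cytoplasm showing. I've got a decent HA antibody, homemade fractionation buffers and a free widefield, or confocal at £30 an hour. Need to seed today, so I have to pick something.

Microscope, and the free widefield should do. Imaging lets you score only the transfected cells, whereas fractionating six doses gives you diluted signal, variable leakage from nuclei and contamination from junctional β-catenin.

- Seed a well-dispersed suspension today on #1.5 coverslips in a 24-well plate, at about 40,000 to 50,000 cells per well. Allow duplicates for each dose and matched DMSO, plus an untransfected staining control.
- Transfect tomorrow with modest DNA, around 250 ng per well, and treat 24 hours later.
- Fix in 4% formaldehyde for 15 minutes, permeabilise in 0.2% Triton for 10, and stain with anti-HA and DAPI.
- Image 50 to 100 positive cells per coverslip at 40x or 60x with fixed exposure. Favour flatter cells at clump edges, and exclude very bright ones using one cutoff throughout.
- Measure background-subtracted nuclear intensity relative to a thin perinuclear ring, avoiding junctions.

Check the DMSO and top dose first. If haze hides the cytoplasm, take the same slides to the confocal for two or three hours (£60 to £90). I'd only switch to blots to follow the endogenous protein.

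β-catenin can enter nuclei independently of importin β, so a flat curve could be real. Seed extra wells to confirm that your top dose blocks NF-κB p65 entry after 30 minutes of TNFα.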